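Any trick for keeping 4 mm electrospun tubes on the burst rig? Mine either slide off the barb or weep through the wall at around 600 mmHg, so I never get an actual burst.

Line the tube with a thin latex balloon, and tie liner and graft onto the fittings together. Electrospun walls are porous, so water pushes through before they fail, and a liner is the usual way around that. A long modelling balloon works if it fits without folds. Lubricate it lightly, keeping the tied ends clean, and leave a little slack along its length. Inflate one alone first to check that it contributes little pressure at the graft's burst diameter, and mention it in your methods.

For the slipping, put two 2-0 silk ties behind each barb, over a short silicone sleeve or a few turns of Parafilm so they don't cut the fibres. Let one end move freely so the tube can lengthen, and leave no liner exposed, or it will bulge and pop there. If it still slides, glue the dry graft ends to the fittings with cyanoacrylate gel or pot them in epoxy.

Use about 4 to 5 cm of free length, purge the air, and ramp steadily behind a shield at the same rate for every sample. Check that the transducer and connections are rated beyond about 4,000 mmHg, and exclude failures at a tie.

If you can't get a liner in, a faster fill with a viscous fluid such as glycerol may outrun the leak. Failing that, ring tensile tests give an estimated burst pressure, though often a high one.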